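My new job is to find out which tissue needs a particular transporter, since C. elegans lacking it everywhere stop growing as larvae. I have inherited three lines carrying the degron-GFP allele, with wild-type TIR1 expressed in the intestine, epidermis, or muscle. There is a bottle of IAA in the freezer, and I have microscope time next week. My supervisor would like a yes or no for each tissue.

The natural first move is to plate everything on 1 mM IAA, watch the right tissue go dark, and cross off any line that grows. But I could cross off the very tissue I am looking for. Some phenotypes need 4 mM IAA. More importantly, IAA and K-NAA can disagree about whether larvae arrest at all. Neither is always stronger, and GFP clearance will not tell me which to trust. That knowledge rests on few targets, so I will check each line directly.

All three lines and their TIR1-only parents will go on four separate media: 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain agar medium. I will stage at least 100 synchronized worms per condition daily until day four, inspect adult gonads, and image the targeted tissue after two hours or more.

A tissue gets a yes if either auxin reproducibly causes arrest with healthy controls. It gets "no requirement detected" only after normal development and verified depletion on both. Even then, undetectable leftover transporter could be enough.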